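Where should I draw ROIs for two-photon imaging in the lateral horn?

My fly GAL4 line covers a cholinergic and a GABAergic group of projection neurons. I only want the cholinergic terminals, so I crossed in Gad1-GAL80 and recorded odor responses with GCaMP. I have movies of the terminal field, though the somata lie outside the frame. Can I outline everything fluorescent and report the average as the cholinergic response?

The fluorescence in those movies comes from any cell in which GAL4 activity exceeds what GAL80 can suppress. That balance probably differs among cell types, so a whole group can express Gad1 and still make GCaMP in your cross. Your average could therefore mix both populations. I cannot tell whether this happens with your line, but you can check.

Keep both groups on your candidate list. Stain brains of the imaging genotype, preferably the recorded ones, with anti-GFP and anti-GABA, and identify every labeled soma by position and staining. Cross off the GABAergic group only if it lacks GCaMP. If your target is labeled alone, your large ROI is fine.

Otherwise, follow the unwanted cells along their known tract and mark their terminals first. Draw provisional target ROIs on the remaining branches, leaving inseparable overlaps unassigned. This requires known, distinguishable anatomy, so it will not work where both groups share a path. Finally, confirm the terminal positions and responses with an independent, narrower driver, after inspecting its somata too.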